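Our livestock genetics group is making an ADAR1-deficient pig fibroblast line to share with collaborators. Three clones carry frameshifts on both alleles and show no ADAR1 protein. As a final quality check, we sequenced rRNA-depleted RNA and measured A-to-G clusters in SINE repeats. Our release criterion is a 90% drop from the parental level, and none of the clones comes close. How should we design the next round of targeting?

Keep those clones, because they may already be complete knockouts. Your criterion assumes that ADAR1 does almost all repeat editing, but ADAR2 can maintain a substantial amount in the intronic RNA your libraries capture.

Aim the next round at ADAR2 (ADARB1) in one clone to obtain an editing-free reference. Define clusters in pooled parental reads, then measure E = G/(A+G) at those coordinates in all genotypes, skipping regions with few reads. Clusters reduced by 85% or more in the double mutant are real, unchanged ones are artifacts, and those between remain uncertain.

For real clusters, report ADAR1 dependence as [E(parent) − E(clone)]/[E(parent) − E(double)], with introns and untranslated regions listed separately. Residual signal that disappears with ADAR2 deletion is no evidence of failed ADAR1 targeting. Base release on genotype, protein loss and reproducible reduction at ADAR1-dependent clusters.

Findings in other systems conflict and may not transfer to pigs. Check by searching each mutant independently for clusters. Editing-type transitions should fall to the level of C-to-T and G-to-A controls once both enzymes are gone.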